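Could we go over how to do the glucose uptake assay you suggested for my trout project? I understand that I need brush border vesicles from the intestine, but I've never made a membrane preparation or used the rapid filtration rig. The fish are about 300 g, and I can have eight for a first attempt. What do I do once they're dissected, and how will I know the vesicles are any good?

Keeping everything ice-cold, rinse the intestines with saline, scrape off the mucosa and pool four fish per preparation. Homogenize in 20 volumes of 50 mM mannitol, 2 mM Tris (pH 7.1), saving some. Add MgCl2 to 10 mM and wait 15 minutes. Spin at 3,000 g for 15 minutes, then spin the supernatant at 30,000 g for 30. Wash and resuspend the pellet in buffered 300 mM mannitol.

At 15°C, mix 10 µL vesicles with 40 µL radiolabeled glucose (100 µM) in isosmotic NaCl or KCl buffer. Stop at intervals from 10 seconds to 60 minutes with ice-cold buffer containing 0.2 mM phlorizin. Immediately vacuum through prewetted 0.45 µm filters, wash and count, including vesicle-free blanks.

Good vesicles show roughly tenfold alkaline phosphatase enrichment over homogenate and sodium-dependent uptake that briefly overshoots equilibrium.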